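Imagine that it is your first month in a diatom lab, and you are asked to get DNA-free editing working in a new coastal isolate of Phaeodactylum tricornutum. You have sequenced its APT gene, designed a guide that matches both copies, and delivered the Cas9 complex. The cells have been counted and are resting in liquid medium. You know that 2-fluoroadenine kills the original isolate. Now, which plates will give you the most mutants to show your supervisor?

Most of you would add just the drug. What you should pour is 10 micromolar 2-fluoroadenine together with 5 micrograms per millilitre of adenine. You may object that we just removed the enzyme that salvages adenine, and that this much makes normal cells sick. Both points are true. Nevertheless, considerably more knockouts form colonies, and the drug still eliminates unedited cells. We don't know why, and the evidence is narrow, so try half your first batch each way and count verified mutants. Choose your medium by how well freshly edited cells recover on it.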